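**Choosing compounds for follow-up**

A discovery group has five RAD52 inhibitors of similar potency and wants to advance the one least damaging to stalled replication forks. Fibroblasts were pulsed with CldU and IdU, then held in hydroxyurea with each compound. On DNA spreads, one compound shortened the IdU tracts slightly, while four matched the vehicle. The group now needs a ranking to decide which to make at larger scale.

These lengths cannot yet support a ranking. The arm of a reversed fork contains two labelled strands, and either is enough to give a signal. A compound that lets MRE11 remove just one could therefore be ranked safest. Digesting the remaining strand with S1 nuclease makes the loss measurable.

Repeat each treatment with and without 50 µM mirin, including vehicle and unstalled cultures. Permeabilise for 5–10 minutes in buffer containing 0.5% Triton X-100, then wash. Incubate paired dishes for 30 minutes at 37°C with or without 20 U/mL S1 in 30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl and 5% glycerol, pH 4.6. Wash, scrape, pellet and spread.

Rank compounds by IdU loss in dual-labelled fibres relative to digested vehicle, checking that mirin restores length. Because S1 also cuts daughter-strand gaps, confirm that nascent DNA is exposed by non-denaturing staining after a 20-minute IdU pulse. Evidence for this behaviour under RAD52 inhibition is limited, so establish that the ranking reproduces before committing to synthesis.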